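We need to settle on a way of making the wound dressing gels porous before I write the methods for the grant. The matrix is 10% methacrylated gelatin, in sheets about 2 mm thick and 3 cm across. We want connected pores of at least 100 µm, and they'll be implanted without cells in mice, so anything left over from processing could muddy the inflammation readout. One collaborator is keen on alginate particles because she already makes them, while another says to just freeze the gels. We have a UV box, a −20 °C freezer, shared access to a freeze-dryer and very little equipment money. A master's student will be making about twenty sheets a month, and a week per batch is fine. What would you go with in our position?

I'd freeze them, specifically by cryogelation, where the gelatin crosslinks while frozen. Ice leaves connected pores and no porogen residue, and your freezer is all you need. Alginate is hard to remove completely, since its long chains can stay trapped after citrate dissolves the particles, and it can carry endotoxin. Either could muddy your inflammation readout.

Dissolve the GelMA warm, cool it to just above its gelling point, and add roughly 0.4% w/v ammonium persulfate and 0.1% v/v TEMED. Immediately fill prechilled molds with 2 mm spacers and leave them at −20 °C for 18 to 24 hours. Thaw, then wash for two or three days with frequent changes, including some at 37 °C, to remove initiator and uncrosslinked gelatin. Twenty sheets a month is just one or two batches.

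The main risk is that 10% GelMA sets before it freezes, giving small or closed pores. I'd pilot 5%, 7.5% and 10%, and lower the initiator if it's polymerizing too early. Slower freezing, or a warmer temperature of around −12 °C, gives larger pores. Measure the pores and their openings in hydrated, fluorescently stained cross sections, since drying distorts them. Check both faces for a skin, too. A well connected sheet will release water when blotted and spring back when rewetted.

If you must keep 10% and the pores fall short, try UV curing first, then freezing slowly and freeze-drying. That's simple and gives storable sheets, although the pores may narrow on rehydration. I'd choose alginate only if you need tightly controlled pore size, and then you'd need ultrapure material, closely packed particles and an assay for residue. I'd also shorten its chains first (three days in solution at 80 °C, then dialysis at 3.5 kDa) and leach for at least 48 hours. Clearance varies between gels, so check the center of a full-size sheet made with fluorescently labeled alginate.

Whichever you use, start with low-endotoxin gelatin, since the matrix itself may be your biggest source. Sterile-filter the warm precursor, work aseptically, and test each batch for endotoxin and extract cytotoxicity. In the grant, I'd specify cryogelation with a 100 µm hydrated pore size as the acceptance criterion, name freeze-drying as the fallback, and include a nonporous control made with the same chemistry.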